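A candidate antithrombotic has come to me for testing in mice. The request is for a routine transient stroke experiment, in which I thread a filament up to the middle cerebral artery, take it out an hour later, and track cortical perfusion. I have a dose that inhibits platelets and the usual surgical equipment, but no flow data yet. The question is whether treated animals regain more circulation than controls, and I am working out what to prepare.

Above all, I need to put about 5 µg of collagen on each filament, by dipping it repeatedly in a 1 mg/ml fibrillar suspension and letting it air-dry. Without that platelet stimulus, simply removing the nylon may restore all but a fifth or less of normal perfusion, and I could wrongly dismiss a useful drug. With it, I expect roughly two-thirds of the flow to remain missing, which gives treatment room to act.

Blunting, marking and disinfection must come beforehand to spare the protein. I will establish the load by dividing a batch's added dry mass by its filament count, then check tip width, keep everything dry and omit heparin.

Those expectations rest on little evidence, so vehicle mice come first, with equally sized coated or plain tips. I want perfusion under 20% of baseline during the hour of occlusion, and a deficit persisting through the next hour in the coated group. Their variability will determine my sample size. Weak reflow alone will never justify dropping an animal, and I will check any benefit against 48-hour neurological scores and edema-corrected infarcts.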